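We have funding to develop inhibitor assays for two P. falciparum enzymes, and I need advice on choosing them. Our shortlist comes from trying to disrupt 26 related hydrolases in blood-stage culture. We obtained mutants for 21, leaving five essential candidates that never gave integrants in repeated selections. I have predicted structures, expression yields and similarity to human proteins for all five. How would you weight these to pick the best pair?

Establish whether the parasite needs these enzymes before ranking them. At present, all five are "Undetermined (no integrants recovered)", because an unsuitable construct or stubborn locus fails however often you select.

Something like one dispensable target in six resists disruption, enough to explain about four of your five. The figure is loosely established, so measure yours on known dispensable genes. Calling that rate f and the family's essential fraction p, each candidate's chance of being essential is p / [p + (1 − p)f], provided essential genes always fail. For a redundant family with p = 0.05, that is about a quarter. You could easily fund two assays for unnecessary enzymes.

1. Remove candidates with verified viable knockouts elsewhere. Do not let transposon predictions or knockdowns decide.
2. Spend the first funds on DiCre excision of the remaining catalytic regions. Verify excision and, where detectable, protein loss.
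3. Compare growth with mock-treated cultures across about four cycles, ideally in independent clones.
4. Apply your structural, yield and selectivity criteria to enzymes whose loss stops proliferation.

Budget for the possibility that fewer than two qualify.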